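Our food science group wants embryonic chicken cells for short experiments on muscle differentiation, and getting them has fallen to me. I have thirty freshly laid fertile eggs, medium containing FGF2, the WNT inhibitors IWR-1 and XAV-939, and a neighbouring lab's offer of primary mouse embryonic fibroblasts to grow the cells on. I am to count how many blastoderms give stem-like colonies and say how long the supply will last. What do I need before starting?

I need the STO mouse fibroblast line, so I'll decline the offer. In this medium, chicken blastoderm cells mostly differentiate on primary fibroblasts. I could expect colonies from roughly one embryo in ten there, but from most on STO. I'll seed each embryo separately on mitomycin-inactivated STO with both inhibitors and 4 ng/mL FGF2, since much higher doses impair passaging. The evidence is narrow, so I'll try our feeder batch on spare eggs first. These cultures last only several passages, which means scheduling the muscle experiments early and deriving fresh cells as needed.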